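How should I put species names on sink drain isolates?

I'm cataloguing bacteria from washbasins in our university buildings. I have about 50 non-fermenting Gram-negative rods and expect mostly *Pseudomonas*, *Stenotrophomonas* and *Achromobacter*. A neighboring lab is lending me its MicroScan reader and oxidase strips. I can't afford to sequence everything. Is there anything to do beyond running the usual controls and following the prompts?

Best answer: Check those strips on known *Stenotrophomonas maltophilia* first. Its oxidase reaction can vary with the product, and MicroScan builds your answer into the biotype. One positive could put it in your catalogue under another genus, and without sequencing you might never notice. The usual controls only show that the strips handle easy cases.

Borrow ten or so confirmed isolates, since one can easily miss the problem, and buy a test from a different maker. Run both products on these and the controls, using the same overnight blood agar cultures and each insert's timing. Adopt whichever reads the *S. maltophilia* as negative while still detecting the positive control.

If the borrowed strips give unexpected positives, either switch or confirm every positive drain isolate with the better product. Where they disagree, enter the better product's reading and recalculate. You won't need another panel. Where both are positive, keep that result, because many drain organisms and some *S. maltophilia* really are positive.

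Support for this advice is limited, so log both readings to learn whether it matters for your isolates.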